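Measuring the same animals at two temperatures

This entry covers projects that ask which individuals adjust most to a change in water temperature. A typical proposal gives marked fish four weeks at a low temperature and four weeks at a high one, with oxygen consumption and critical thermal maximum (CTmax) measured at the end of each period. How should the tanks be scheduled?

Most people would counterbalance and pool. However, warm-first killifish show about 1°C higher CTmax and lower metabolism in the cold alone, so nothing cancels. Cold acclimation may be slow, or the warm trial may leave lasting heat hardening.

1. Rehearse the warm-first schedule, including its CTmax trial, on 15 fish, since species may differ.
2. Hold 15 matched fish cold as a reference.
3. Cold-test both groups together, so dates match.
4. Unless the gap's confidence interval excludes a meaningful difference, try giving everyone one history: test after eight weeks cold, then after four weeks warm.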